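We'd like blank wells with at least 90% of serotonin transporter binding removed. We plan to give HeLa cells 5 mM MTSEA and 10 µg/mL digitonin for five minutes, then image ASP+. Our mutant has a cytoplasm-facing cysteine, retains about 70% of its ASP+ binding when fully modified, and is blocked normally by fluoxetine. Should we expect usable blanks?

Your reagent has a membrane to cross, and targets that go unreached make any treatment look weaker than it is. For inward-facing cysteines, even millimolar MTSEA can inhibit only partly, so one normally titrates digitonin, checking that binding survives, before interpreting the effect.

That shortfall may well occur in your wells, but it could change your decision only if better access could bring you to 90%. Complete modification of this mutant removes about 30%, and incomplete modification removes less.

Expect at least 70% or so of the binding to remain, and reject these blanks without a detergent titration. Make the ordinary kind instead: image parallel wells with 10 µM ASP+ plus 10 µM fluoxetine, and subtract their membrane signal from your measurements.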